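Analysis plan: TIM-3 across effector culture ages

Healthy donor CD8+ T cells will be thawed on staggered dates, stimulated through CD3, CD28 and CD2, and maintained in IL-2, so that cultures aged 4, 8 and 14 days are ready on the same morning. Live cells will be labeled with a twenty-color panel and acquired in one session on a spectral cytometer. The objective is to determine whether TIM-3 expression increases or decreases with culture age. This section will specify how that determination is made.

The panel will be paired with an immunoblot. In this culture system, surface TIM-3 falls between days 4 and 14 while 18S-normalized mRNA and actin-normalized total protein rise. Late effectors carry a larger share of the protein internally. Neither spectral detection nor same-day acquisition lets an antibody reach that share, so the panel alone could give the wrong direction.

1. Each culture will be counted and split at harvest.
2. One aliquot will be surface-stained for 30 minutes on ice, with PE-conjugated F38-2E2 at 5 µL per test as the TIM-3 reagent. Background-subtracted median fluorescence and forward scatter will be recorded for live CD8+ singlets.
3. The second aliquot will be lysed, loaded at equal cell numbers per lane, and probed with D5D5R and for β-actin. All ages from one donor will share a membrane.
4. Total TIM-3 will be calculated as band intensity divided by cells loaded, and as band intensity divided by actin intensity. Both are needed because older cells might be smaller and contain less actin.
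5. Each measure will be expressed relative to the same donor's day 4 value.

If surface signal and total per cell move together, the panel will be accepted as giving the correct direction. If total protein increases only after division by actin, that increase will be attributed to normalization.

If surface signal decreases while total per cell holds or increases, we will conclude that the panel does not track total expression and look for the internal pool by confocal microscopy. Cells will be fixed in 2% paraformaldehyde, permeabilized in 0.1% Triton for 5 minutes, and blocked in 1% FBS for 30 minutes. They will receive unconjugated F38-2E2 and then an isotype-matched fluorescent secondary, each at 1 µg/mL for 30 minutes.

Surface and total TIM-3 will be reported as separate endpoints.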